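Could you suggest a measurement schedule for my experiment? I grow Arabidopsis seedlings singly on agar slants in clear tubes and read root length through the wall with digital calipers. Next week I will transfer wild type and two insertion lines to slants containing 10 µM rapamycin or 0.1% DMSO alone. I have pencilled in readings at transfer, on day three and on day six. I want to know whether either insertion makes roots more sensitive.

Roots on solid medium with this much rapamycin can be back to their normal growth rate within one or two days. Even your day-three reading could therefore mix inhibited growth with recovered growth and conceal a sensitive line. Precipitation is a possible cause. The evidence is slim and comes from plates, so establish the timing in your tubes.

Prepare fresh slants with equal DMSO throughout, including solvent tubes for all three lines. Mark the tip position on the wall at transfer and every 24 hours for six days, looking for precipitate as you go. Measure the growth between neighbouring marks.

For every day, divide a line's average gain on rapamycin by its own average gain on DMSO that day. Graph the ratios, using tubes as replicates. A rise towards 1 means inhibition is ending.

Use a pilot to fix a shared window before that rise, probably the first 48 hours. In the main run, test the line-by-treatment interaction on log growth within that window. Show the full curves and report recovery time separately.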